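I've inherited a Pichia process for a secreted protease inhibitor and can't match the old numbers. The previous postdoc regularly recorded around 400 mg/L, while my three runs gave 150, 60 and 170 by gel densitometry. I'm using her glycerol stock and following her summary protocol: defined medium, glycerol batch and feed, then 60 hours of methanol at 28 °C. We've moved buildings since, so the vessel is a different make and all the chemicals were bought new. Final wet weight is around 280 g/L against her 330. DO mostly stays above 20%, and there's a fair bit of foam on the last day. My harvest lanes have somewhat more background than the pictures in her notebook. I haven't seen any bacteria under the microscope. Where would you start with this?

I'd start with methanol delivery in the new vessel. Lower biomass, late foam and dirtier lanes suggest stressed, lysing cells, and her feed settings may not transfer. Find her raw logs and compare methanol and base used per litre, and wet weight at induction. A gap before induction points instead to the glycerol feed or medium, so check salt hydrates and ammonia strength, and remake the trace salts and biotin.

Meanwhile, rerun your harvests on one gel with standards and, ideally, her material, since densitometry can be twofold out.

Next run, calibrate the pump and probes, keep DO above 25%, and measure methanol, ammonium and product twice daily. Reduce the feed if methanol accumulates, and supplement ammonium if it runs low. If product peaks and falls, harvest earlier or induce at 24 °C.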